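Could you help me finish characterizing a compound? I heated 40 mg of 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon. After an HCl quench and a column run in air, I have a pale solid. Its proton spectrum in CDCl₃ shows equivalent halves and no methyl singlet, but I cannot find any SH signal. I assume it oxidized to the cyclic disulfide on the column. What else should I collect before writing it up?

Find out how many sulfurs remain before you consider oxidation. Under these conditions, a 2,2′-bis(methylthio)biaryl can lose one sulfur and close to a dibenzothiophene, which is my leading candidate for your solid. It too would have equivalent halves and lack both SMe and SH signals.

First, request an accurate mass with soft ionization. Your starting material has a neutral mass of 498.148, so the dithiol would be 470.116, the disulfide 468.101, and the dibenzothiophene 436.129. Allow for the ion type, and add sulfur analysis if fragmentation might explain a missing sulfur.

While you wait, find the protons ortho to the central biaryl bond, which have couplings of only about 2 Hz or less. A marked move downfield, well beyond δ 8, suggests the bay protons of a planar dibenzothiophene. Use two-dimensional NMR to distinguish them from the narrow naphthyl H1 signal.

For firm confirmation, brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation, couple with 2-bromonaphthalene under Suzuki conditions, and compare spectra. The evidence for this closure is narrow, so let your own measurements decide the assignment.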